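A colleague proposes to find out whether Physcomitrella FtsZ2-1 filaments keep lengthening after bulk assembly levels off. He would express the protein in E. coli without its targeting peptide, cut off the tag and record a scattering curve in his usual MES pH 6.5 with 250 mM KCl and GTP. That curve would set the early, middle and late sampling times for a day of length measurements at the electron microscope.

Record the timing curve at pH 10 with 100 mM KCl, and take the microscopy samples from that same mixture. Bacterially produced Physcomitrella FtsZ2-1, like FtsZ1-2, comes out of solution in acidic or neutral buffer and at elevated salt. Because clumps scatter light, the proposed curve would tie his sampling times to precipitation.

The preparation has to be alkaline too. He should purify in 25–50 mM glycine pH 9.5–10.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, cleaving the tag at pH 9.5 with 0.5 mM GDP for stability. Sodium inhibits the protein, so the pH must be set with KOH.

For the curve, he needs 7.5 µM protein in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol at 25 °C, started with 2–5 mM GTP. Negative staining should confirm that filaments require GTP. The timing will describe this buffer and may differ inside a chloroplast. He should then sample during the initial lag, partway up the rise and at intervals along the plateau.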